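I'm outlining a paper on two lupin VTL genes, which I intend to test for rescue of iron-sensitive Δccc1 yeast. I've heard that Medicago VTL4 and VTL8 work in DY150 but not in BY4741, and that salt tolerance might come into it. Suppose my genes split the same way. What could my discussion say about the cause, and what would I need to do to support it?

I could say that rescue depends on the background, but the cause is unknown. Differences in salt tolerance might affect iron homeostasis indirectly. Alternatively, the proteins might work in both strains, with the iron dose too severe or too gentle to expose partial rescue in BY4741. A split between the strains wouldn't establish either idea.

First, I'll get DY150 Δccc1 as my main host, since that is where the Medicago proteins are known to rescue. To say anything about background for lupin, I also need BY4741 Δccc1 and both parents.

Second, I'll clone each gene into pYES2 and transform both mutants. Each background gets an empty-vector mutant, wild type with vector, Arabidopsis VIT1, and VTL4 or VTL8. VIT1 alone wouldn't tell me that my plates can reveal a VTL.

Third, I'll spot fivefold dilutions of both sets side by side on synthetic galactose medium lacking uracil. The FeSO4 series will start at zero, include 5 mM and go beyond it. If transformants won't grow at zero, ordinary troubleshooting comes first.

Fourth, I'll score against the matching empty-vector mutant, without demanding wild-type growth. Rescue only in DY150 points to the background. If a gene reproducibly rescues BY4741 at a dose that holds back the empty-vector mutant more than wild type, that strain is usable for it and the result stands. If the Medicago control rescues where a lupin gene doesn't, I'll check the lupin protein's expression and localisation.

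Should the split appear, I'll write: "Rescue was detected in DY150 but not in BY4741, as with Medicago VTL4 and VTL8. The basis of this difference is unknown. Possibilities include an indirect effect of salt tolerance on iron homeostasis, or iron doses unsuited to revealing partial rescue in BY4741."

I'll name the background in every legend and build the main figure on DY150.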